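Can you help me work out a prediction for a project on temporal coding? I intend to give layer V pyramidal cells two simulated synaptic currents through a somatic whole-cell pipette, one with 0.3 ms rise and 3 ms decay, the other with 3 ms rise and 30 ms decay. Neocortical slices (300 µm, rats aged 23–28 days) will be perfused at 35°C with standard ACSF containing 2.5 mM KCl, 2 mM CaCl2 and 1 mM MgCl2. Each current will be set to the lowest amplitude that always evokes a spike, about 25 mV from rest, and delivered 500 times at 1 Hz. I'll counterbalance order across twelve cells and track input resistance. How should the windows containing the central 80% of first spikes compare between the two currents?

Spike jitter is approximately the noise in voltage and threshold divided by the slope at threshold. With a membrane time constant of roughly 10–20 ms, the fast current produces a depolarisation peaking at about 6 ms, and the slow current at about 20–25 ms. Both cover 25 mV, so the fast approach is several times steeper. The slow approach also allows more sodium channel inactivation and potassium channel activation, adding variability.

The ACSF sustains synaptic transmission as well as the recorded cell, so spontaneous input could shift spikes. However, 2.5 mM potassium and 2 mM calcium keep slices fairly quiet, and 1 mM magnesium largely blocks NMDA receptors at rest. Warming to 35°C increases spontaneous release, but slicing removes much of the network drive. Fluctuations should be roughly a few tenths of a millivolt and are common to both conditions. They are part of the noise that the slope converts into jitter. Obscuring the comparison would take frequent barrages of several millivolts, which are unlikely here, and the central 80% excludes occasional outliers.

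The pipette also dialyses the cell and filters the recorded voltage. Dialysis could shift threshold over each eight-minute block, but counterbalancing prevents this from consistently favouring one waveform, and input resistance will flag deterioration. With ordinary compensation, filtering adds only a small, nearly constant delay. Stimulation itself leaves an afterhyperpolarisation, but little of that from a single spike survives the one-second interval.

The fast current should therefore give a clearly narrower window. As rough estimates, its central 80% of first spikes should fall within about a millisecond or less, against several milliseconds for the slow current. A severalfold to roughly tenfold difference is reasonable, with the exact ratio depending on membrane filtering and how close to the voltage peak each cell fires.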